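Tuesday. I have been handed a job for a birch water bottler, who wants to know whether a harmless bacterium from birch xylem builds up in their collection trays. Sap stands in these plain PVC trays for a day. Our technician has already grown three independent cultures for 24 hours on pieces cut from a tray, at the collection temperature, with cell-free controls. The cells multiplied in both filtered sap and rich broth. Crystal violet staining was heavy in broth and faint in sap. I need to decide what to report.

Could the faint stain mislead me? It could if the plastic were standing in for a xylem vessel, because cells in sap may attach poorly without a cellulose-rich wall. But the bottler is asking about PVC, and we tested their own PVC. Coating it to resemble a vessel would answer a different question.

I will use the data as they are, subtract the matching blanks, and give the mean and spread across cultures. My report will say that this isolate forms little biofilm on the trays after one day in sap.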